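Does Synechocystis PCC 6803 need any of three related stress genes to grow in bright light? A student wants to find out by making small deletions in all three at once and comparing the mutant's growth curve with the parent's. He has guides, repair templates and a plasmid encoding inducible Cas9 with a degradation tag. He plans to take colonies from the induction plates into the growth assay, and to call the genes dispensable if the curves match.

**1. Why might matching curves mislead him?**

His supposed mutant could still carry all three genes. In this strain, tagged Cas9 manages easy edits but rarely edits any site when given three together, probably because too little enzyme is present after induction. He could be comparing the parent with itself.

**2. How should he make the strain?**

He should use untagged Cas9 behind Ptrc, its full leader and riboswitch B, on an RSF1010 plasmid with the templates and weakly expressed guides. He should select transformants without inducer and then plate fresh colonies directly on 0.25 mM theophylline. This design copes with a wider range of edits, but he should expect few complete triple mutants, even if he induces twice.

**3. Which colonies can enter the growth assay?**

Survival cannot tell him, because the amount of killing does not reveal the genotype. After 10–14 days, he should test green, unbleached colonies by PCR at each of the three loci. He should measure growth only in clones that carry every deletion and have lost every wild-type allele.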